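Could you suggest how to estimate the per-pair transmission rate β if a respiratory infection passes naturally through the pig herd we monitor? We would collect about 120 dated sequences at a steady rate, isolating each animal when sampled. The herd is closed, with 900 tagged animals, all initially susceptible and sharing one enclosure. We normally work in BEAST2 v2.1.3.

People often worry that separate pens violate homogeneous mixing, but your animals share one enclosure. The subtler issue is that early growth reflects β times population size N, and two freely estimated factors can slide in opposite directions while preserving their product. With both free under default priors, your version can make N about fivefold too large and β about tenfold too small. That direction is unexplained and isn't seen by every lab, so people estimating both should check it by simulation.

Such a trade needs two unknowns, however, and you have counted one. In a closed, wholly susceptible herd, N is 900, so it cannot rise to compensate for a falling β.

Use the birth-death SIR model as you normally would, with the population fixed at your census value. Enter the collection dates and confirm that replicate chains agree, but since the product βN can itself be off, check recovery of β on simulated 900-animal outbreaks before reporting it with its credible interval.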